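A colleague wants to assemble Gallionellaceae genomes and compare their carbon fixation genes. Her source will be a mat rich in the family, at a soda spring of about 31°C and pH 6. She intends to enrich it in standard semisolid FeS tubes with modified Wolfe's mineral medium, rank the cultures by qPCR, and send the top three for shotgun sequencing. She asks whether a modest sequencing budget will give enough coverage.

Shotgun reads come from whatever grows in the tube, so coverage depends on the enrichment. Her overlay will leave Gallionellaceae below a tenth of bacterial 16S copies, and most reads will go to other organisms. Liquid above an FeS-free shelf gives a large majority at high dilution.

She should set a 1–2 mL base of 0.5% agarose medium in a 10 mL tube. With the tube tilted 45°, she should cast 0.5–0.8 mL of autoclaved FeS mixture (1:1 with medium, 1.3% agarose) on one side, leaving bare base beside it, and then add 4.0 mL of liquid medium. Matching the spring's major cations, inorganic carbon and pH works better in these tubes than Wolfe's medium, although the ingredient responsible is unsettled.

She should inoculate 100 µL of 10^-4 to 10^-6 dilutions, allow 14 days at 31°C, and rank the shelf precipitates by qPCR. Her genomes will need comparing with mat sequences, as the dominant lineage may be missing.

I recommend changing the tubes before buying any sequencing.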